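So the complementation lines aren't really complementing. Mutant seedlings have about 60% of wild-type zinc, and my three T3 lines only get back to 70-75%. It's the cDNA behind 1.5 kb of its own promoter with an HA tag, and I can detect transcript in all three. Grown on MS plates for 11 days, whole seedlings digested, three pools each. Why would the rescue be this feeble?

My best bet is that the construct lacks regulatory sequence, since introns or elements beyond 1.5 kb often determine expression level and cell type. Next is the HA tag disrupting function or targeting.

Compare root transcript with wild type by qPCR, and run an anti-HA blot. Low transcript implicates the construct's regulation, while normal transcript without protein suggests poor translation or instability. Confirm the lines are homozygous too, as segregants dilute rescue.

I'd transform now with an untagged genomic fragment, including 2 to 3 kb upstream and 1 kb downstream, alongside your current construct without HA to test the tag.

If neither rescues, check a second allele for a background mutation effect. Use about six pools next time, because three may not distinguish 70% from 60%.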